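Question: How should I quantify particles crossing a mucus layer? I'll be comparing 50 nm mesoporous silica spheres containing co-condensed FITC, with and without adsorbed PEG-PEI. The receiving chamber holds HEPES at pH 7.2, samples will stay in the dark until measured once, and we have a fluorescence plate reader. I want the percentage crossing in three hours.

Best answer: Bleaching is the usual fear with FITC, but dark storage and a single reading take care of that. I'd look instead at the fact that you're modifying the object that emits your signal. Anything that interferes with signal production can masquerade as a change in the process being followed. In yeast, the chemical DTT triggers recycling of internal membranes but probably also hinders the tag cleavage used to measure it, so its effect looks too weak. Your coating could similarly make good penetration look poor.

PEG-PEI can leave these particles 5 to 20 times dimmer in neutral buffer, although its positive charge suggests the reverse. The reason is unsettled. Measure your own factor at equal silica concentration. For transport, prepare standards from each dosing suspension in the receiving buffer, bring standards and samples to 1 M NaOH, and rock overnight. Read at 490/520 nm and convert each sample with its own formulation's curve.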